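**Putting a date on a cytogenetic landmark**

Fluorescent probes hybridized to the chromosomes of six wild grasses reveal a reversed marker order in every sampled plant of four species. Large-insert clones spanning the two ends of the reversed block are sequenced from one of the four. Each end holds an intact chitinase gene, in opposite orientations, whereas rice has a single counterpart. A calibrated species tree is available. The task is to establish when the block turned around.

The probe survey supplies the primary estimate. Mark the carriers on the dated tree. The inversion falls after their split from the nearest noncarriers and before their last common ancestor, although ancestral polymorphism can make it older.

The chitinase genes seem to offer a sharper date, because repair of staggered breaks can duplicate DNA as it inverts. Yet a break between existing tandem genes leaves the same layout, with copies that may have been diverging for millions of years. Rice cannot settle the matter, since duplication could have followed its separation. Nor is it safe to prefer the history with fewer events.

Align the two ends with each other and with an uninverted relative, including noncoding DNA. Shared intergenic sequence and gene fragments favor one event. Complete genes raise suspicion of earlier duplication, and adjacent copies in the relative strongly support it. Place the duplication on a gene tree, then calculate T = K/(2r), where K is corrected synonymous divergence and r is a per-lineage neutral rate for grasses. Unless both structure and species interval support one event, T is only an approximate ceiling, and gene conversion after inversion can undermine even that.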